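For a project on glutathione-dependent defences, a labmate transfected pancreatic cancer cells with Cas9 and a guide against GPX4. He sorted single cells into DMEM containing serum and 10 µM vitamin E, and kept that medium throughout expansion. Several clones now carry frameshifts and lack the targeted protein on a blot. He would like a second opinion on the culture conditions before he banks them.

His conditions are appropriate. Ferroptosis protection falls short when GCLC is deleted, because those cells cannot make glutathione, die largely by apoptosis and need fresh glutathione plus β-mercaptoethanol for cloning. His guide targets GPX4, leaving glutathione synthesis intact. GPX4 knockouts do die by ferroptosis, which vitamin E prevents, so he should bank the clones and continue with 10 µM vitamin E. Since results vary between labs, he can confirm this by withdrawing it from a spare well, where BODIPY C11 oxidation should rise and the cells should die.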